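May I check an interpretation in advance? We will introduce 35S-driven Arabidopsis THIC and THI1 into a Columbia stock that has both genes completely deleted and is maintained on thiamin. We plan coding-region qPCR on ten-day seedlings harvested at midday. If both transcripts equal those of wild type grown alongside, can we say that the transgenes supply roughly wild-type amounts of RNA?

The thing to ask of such a reading is whether it contains two contributions that could trade off, leaving a steady sum over a large change. That can happen when these constructs go into ordinary Arabidopsis. Totals may look normal while free thiamin rises over tenfold, seemingly because native THIC and THI1 both decline, and the total then cannot tell you what the transgenes supply.

But that needs native copies to turn down, and your recipient has none. Every THIC or THI1 message detected in your lines must come from a construct.

So yes, you can say that. Run the coding-region assays as planned, normalise to your usual reference genes, and report transgene RNA relative to wild type at that age and hour.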